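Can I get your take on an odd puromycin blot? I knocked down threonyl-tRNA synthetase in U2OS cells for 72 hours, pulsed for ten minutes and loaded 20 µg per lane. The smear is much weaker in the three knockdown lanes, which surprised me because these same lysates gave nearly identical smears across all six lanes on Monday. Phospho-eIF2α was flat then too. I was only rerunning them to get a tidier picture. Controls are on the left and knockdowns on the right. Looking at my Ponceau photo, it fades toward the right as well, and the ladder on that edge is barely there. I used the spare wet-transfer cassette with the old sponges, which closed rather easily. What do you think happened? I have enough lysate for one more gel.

This is almost certainly uneven transfer from a loose sandwich. The worn sponges probably left poor contact on the right, where your knockdowns happened to be. Knockdown cannot fade a ladder, so trust Monday's blot and don't quantify this one.

1. Use the good cassette with fresh sponges, adding filter paper if needed so it closes firmly. Roll out bubbles and submerge it fully in fresh buffer.
2. Test that setup with expendable lysate across the gel before committing your samples.
3. Alternate control and knockdown lanes, with ladder on both edges. If Monday's signal was strong, load 10 µg and save half.
4. Check that the Ponceau is even before blocking, then normalize each whole-lane puromycin signal to it.

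If the rerun fails, Monday's blot is usable provided its loading was even and the exposure unsaturated. Unchanged puromycin and phospho-eIF2α are plausible, since cells often have spare synthetase capacity. If you haven't confirmed the knockdown in these lysates, reprobe Monday's membrane for the synthetase, which costs no sample.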